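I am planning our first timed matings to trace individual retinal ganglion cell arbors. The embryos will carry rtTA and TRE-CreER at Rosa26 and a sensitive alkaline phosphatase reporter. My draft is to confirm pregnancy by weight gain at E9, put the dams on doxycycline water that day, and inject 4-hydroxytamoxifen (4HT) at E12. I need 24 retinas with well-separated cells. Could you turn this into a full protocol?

The change that matters most is to start doxycycline around E3, before you can confirm pregnancy. An idle Tet-responsive promoter can lose inducibility during development, probably through epigenetic silencing. With a start after about E5, expect few or no cells however much 4HT you give.

1. Check plugs daily and start every plugged female at E2–E4. Avoid starting at conception, which allows some recombination without 4HT and weakens your control of timing.
2. Give 1 mg/mL doxycycline in drinking water until E13, a day after the injection. This is a reasonable starting point, although it is not a validated optimum.
3. Inject 4HT intraperitoneally once at E12. Vary its dose between dams while holding the doxycycline schedule fixed.
4. Include doxycycline-only litters to measure background. As positive controls, give other litters doxycycline from conception plus 4HT.
5. Score each retina as blank, sparse (1–50 cells), or denser, and select the regimen that gives the most traceable retinas.
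6. Collect at least N/p retinas across several litters, where N is the number needed and p is the pilot's usable fraction. If half are usable, you need 24/0.5, or 48. Expect about a third to be blank even with a good regimen.
7. If everything is blank, verify the doxycycline start date before increasing 4HT, bearing in mind that an early start does not guarantee labeling. If doxycycline-only retinas are labeled, lower the concentration or start nearer E4.
8. Inspect where the cells lie. A patch may reflect an early clone that stayed inducible, so do not assume it came from one recombination event.

The window rests on coarse evidence, and silencing is an inference. Recalibrate if you change reporters, since their sensitivities can differ a thousandfold, and compare early and late starts before moving to another locus or tissue.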